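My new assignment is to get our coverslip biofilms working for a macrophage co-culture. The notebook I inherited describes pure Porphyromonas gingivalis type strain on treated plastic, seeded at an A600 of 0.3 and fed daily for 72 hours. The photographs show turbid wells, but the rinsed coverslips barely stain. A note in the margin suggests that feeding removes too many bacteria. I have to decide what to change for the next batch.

Concluding that too few cells remained would send me toward a heavier inoculum, which could fail again. The turbidity points to poor attachment, and dense seeding can itself suppress this organism's biofilm. An A600 of 0.01 can establish well through daily feeding, so I will go down first.

I will wash a 48-hour anaerobic culture once in PBS and resuspend it in brain heart infusion with hemin and menadione, pre-reduced for at least two days. The stock volume is 0.01 times the final volume divided by the stock reading, so 30 mL from a stock at 0.6 takes 0.5 mL. Then come 72 anaerobic hours, with three-quarters of the medium replaced daily, and one gentle PBS rinse.

Evidence for the density effect is thin, with no known failure threshold. I will test 0.003, 0.01, 0.03, 0.1 and 0.3 using three independent cultures, judge by retained crystal violet above a medium-only coverslip, and cross-check by qPCR. If wells stay clear and coverslips bare, I will check viability and anaerobiosis.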